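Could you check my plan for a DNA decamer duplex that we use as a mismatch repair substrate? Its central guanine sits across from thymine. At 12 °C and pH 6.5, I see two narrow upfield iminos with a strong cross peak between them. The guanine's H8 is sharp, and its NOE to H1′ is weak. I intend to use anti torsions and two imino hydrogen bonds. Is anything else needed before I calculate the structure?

The thymine partner settles this. Weak NOEs mislead when two opposed guanines alternate between syn–anti and anti–syn, broadening signals and leaving one imino exposed. That would warrant N1-methylguanosine trapping and C8 measurements. Your G–T pair, with sharp lines and strongly connected iminos, is a conventional wobble, so proceed as intended.

Set both glycosidic torsions to anti. Bond guanine's imino to thymine O2 and thymine's imino to guanine O6. Calibrate your short-mixing-time NOEs against cytosine H5–H6, and run the calculation with the data you already have.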